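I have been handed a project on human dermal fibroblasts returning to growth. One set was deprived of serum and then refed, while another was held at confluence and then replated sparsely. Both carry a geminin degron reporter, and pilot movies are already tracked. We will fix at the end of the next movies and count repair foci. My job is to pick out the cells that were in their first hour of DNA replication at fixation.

I should measure the interval from reporter onset to detectable EdU separately for each set, and only then choose cells. Simply taking everything within an hour of onset is tempting, but onset reports APC/C-Cdh1 inactivation. In MCF10A cells coming out of mitogen starvation, detectable synthesis follows about an hour later, although the events roughly coincide during continuous cycling. If my refed fibroblasts behave similarly, that selection would mostly contain cells with no detectable replication yet.

I cannot borrow the hour. Its support is thin and comes from another cell type, and its cause is unproven. Confluence might also leave cells in a different state from starvation.

First, I will locate onset, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) around each sustained rise. The same code must serve for the calibration and the foci experiment, because the interval depends on the detector.

Next, I will film refed, replated and continuously cycling wells. The pilot movies will tell me when plenty of cells are turning the reporter on. Around then, I will add EdU for 10–15 minutes, fix straight away, and link each stained nucleus to its track.

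Then I will bin cells by fixation time minus t0, starting with 30-minute bins and aiming for more than 50 cells in each. For every condition, the delay d is the point where median EdU goes above the reporter-low G1 median and stays there. I want to see d near zero in the cycling wells and similar values between replicates. I will also plot individual EdU values on a log axis, since medians can conceal early starters and very slow synthesis may go undetected.

Finally, I will select cells for which fixation time − (t0 + d) lies between zero and 60 minutes, using each set's own d. This is a population estimate, so some individual cells will still be misassigned.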